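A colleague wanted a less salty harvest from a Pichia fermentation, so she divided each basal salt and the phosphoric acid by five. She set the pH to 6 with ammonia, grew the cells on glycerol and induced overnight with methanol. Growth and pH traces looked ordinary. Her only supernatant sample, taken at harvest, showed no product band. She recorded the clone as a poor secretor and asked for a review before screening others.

Diluting everything and leaving nitrogen to the pH controller is customary, but it removes most of the ammonium reserve. Less acid takes less ammonia to neutralize, leaving about 70 mM instead of 350 mM, and a steady pH does not prove that any remains. In such medium, proteolysis can suddenly erase the entire product. Her blank lane therefore cannot distinguish poor secretion from destruction.

She should repeat the run with the same clone, dissolving about 5 g/L ammonium chloride in the medium before setting the pH with ammonia. It belongs there from the outset, since even daily checks can come after the protein is gone.

From the glycerol feed onward, she should assay ammonium every few hours, top it up if depletion approaches, and keep supernatants for reducing gels. A band that rises and then disappears indicates degradation. The saltier harvest will need dilution or diafiltration if ion exchange follows.

Support for this fix is narrow, and starvation is only the suspected trigger, so that time course should decide the clone's fate.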